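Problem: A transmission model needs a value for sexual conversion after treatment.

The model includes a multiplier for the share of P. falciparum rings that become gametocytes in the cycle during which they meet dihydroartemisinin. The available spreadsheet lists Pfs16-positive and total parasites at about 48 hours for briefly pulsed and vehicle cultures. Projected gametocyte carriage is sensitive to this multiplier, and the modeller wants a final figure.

Caution: The ratio of stained fractions is an unsafe multiplier. In this treatment window, Pfs16 positivity can climb while the number of developing gametocytes shows no increase. The model would then predict carriage from cells never shown to develop. Clean antibody and vehicle controls do not remove this risk.

Remedy: Obtain counts from cultures given a dose most parasites survive and maintained in N-acetylglucosamine after washout. With treatment as day 0, each arm needs its own pre-rupture parasitaemia from day 1 and Giemsa gametocytaemia from day 4. Admit only unambiguous shapes, such as D-shaped or elongated forms.

Conversion (%) = 100 × day-4 gametocytaemia / day-1 parasitaemia.

Multiplier = treated conversion / vehicle conversion.

Supply the gametocytaemias as well, so that a falling denominator is visible. A later smear checks for delay, and a gexp02 reporter helps distinguish conversion from subsequent death.

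If only staining exists: Mark the parameter as unconfirmed and include a model run with a multiplier of one. Too little is known about the discrepancy to apply a correction factor. Estimate values for other stages and the following cycle separately.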